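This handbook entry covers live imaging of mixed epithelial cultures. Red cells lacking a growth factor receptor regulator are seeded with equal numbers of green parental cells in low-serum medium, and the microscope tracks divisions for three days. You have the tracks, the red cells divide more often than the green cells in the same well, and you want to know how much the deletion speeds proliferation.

Most people would subtract green from red, but competition may have slowed the green cells. Subtracting a control gap leaves that slowdown in the answer.

1. Seed matched red-control:green wells in parallel, to show how green cells behave without knockout neighbors.
2. Score divisions per cell for each color, because ratios hide which side moved.
3. Compare knockout red with control red, to estimate the knockout's change under competition.
4. Compare green between mixes, with confidence intervals across independent experiments, because this shift could explain most of the gap.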